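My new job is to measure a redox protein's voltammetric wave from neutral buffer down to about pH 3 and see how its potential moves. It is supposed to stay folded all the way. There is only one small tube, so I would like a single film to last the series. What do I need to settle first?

I need the working range on this particular surface, and folding won't tell me that. AcoP tolerates pH 2.8 in solution but loses most of its graphite wave at 3.5. It may not recover at 4.8 either, though the evidence is slim. I can't assume mine is safe. I'll take the lowest pH last, returning to my stable starting condition after every step and rescanning for a while. A control gets identical transfers without pH changes. If they match, I'll reuse the film. Otherwise I'll edge downward on fresh films, keeping only stable waves.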